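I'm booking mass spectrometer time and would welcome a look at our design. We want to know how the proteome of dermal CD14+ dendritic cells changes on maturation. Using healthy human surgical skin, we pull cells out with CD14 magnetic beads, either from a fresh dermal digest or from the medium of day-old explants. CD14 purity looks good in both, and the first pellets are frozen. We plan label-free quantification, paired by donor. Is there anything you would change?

Your beads recognise only CD14, so equally pure eluates can contain quite different cells. From a digest they capture autofluorescent macrophages, CD1c− monocyte-derived macrophages and CD1c+ dendritic cells. The CD14+ cells reaching the medium are essentially the last group, while the CD1c− macrophages stay embedded. You would report macrophage proteins as lost during maturation and dendritic proteins as gained. Pairing cannot fix a bias that recurs in every donor.

**Make both pellets from flow-sorted CD14+CD1c+ cells**, and use the frozen ones to tune the instrument.

1. Choose a collagenase lot, such as a type IV, that you have shown leaves your markers intact.
2. On the sorter, take living single cells that are CD45+, HLA-DR+, CD3− and CD19−.
3. Drop autofluorescent macrophages and XCR1+ cDC1.
4. Display CD14 against CD1c and collect the double positives. Cells bearing CD1c without CD14 are cDC2. Do not remove those with CD1c beads, which would take your targets too.
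5. Run fluorescence-minus-one tubes for digest and medium separately. Emigrants lose a little CD1c, so retain the faint positives.
6. Make a third pellet from CD14+CD1c− digest cells. If your declining proteins are characteristic of it, suspect carryover.
7. Do a practice sort before booking, as you may need a low-input workflow.

On a spare aliquot, fresh targets should show high CLEC5A, no surface DC-SIGN and less Siglec-1 than macrophages. Use these only as checks, since several lectins drop on emigrants. Look for increased CD80 and CD86, but do not require surface CD83.

Not every group finds this division, and the evidence for it is slim. Digest an explant after harvest to see whether CD1c− cells stayed behind, and incubate each fresh subset for a day to see whether the negatives acquire CD1c. Finally, recheck everything if you move to inflamed skin, and remember that culture affects proteins in ways beyond maturation.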